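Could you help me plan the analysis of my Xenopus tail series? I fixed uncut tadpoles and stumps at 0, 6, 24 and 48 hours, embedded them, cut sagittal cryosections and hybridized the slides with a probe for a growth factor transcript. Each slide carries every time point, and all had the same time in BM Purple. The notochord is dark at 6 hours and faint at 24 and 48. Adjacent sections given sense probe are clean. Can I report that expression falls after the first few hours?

Staining like yours arises when probe and antibody reach a transcript and the antibody's enzyme deposits dye there. Faint color can thus reflect either little RNA or poor reagent entry. Entry is a serious concern in whole tails, where the notochord is open just after amputation and covered by epithelium within a day. Such specimens need conditions worked out on healed stumps, with longer digestion, washing and development.

You, however, sectioned before hybridizing. The blade exposed the notochord interior at every time point, so wound closure had no bearing on whether the probe got in. Keep your protocol and make the usual comparison.

1. Select sections that pass through the notochord itself, and exclude folded, torn or grazing ones. Notochord cells are highly vacuolated, so examine several sections per animal.
2. Define the region you will score relative to the amputation plane, and use the corresponding level in uncut tails. Keep stump and new growth separate.
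3. Compare time points within each slide, checking each against its neighboring sense section.
4. Photograph everything with the same illumination and exposure, and code the images to conceal their time points as far as the anatomy allows.
5. Score staining as absent, weak or strong. Count each tadpole as one replicate, however many sections it supplied.
6. Repeat with an independent clutch, again giving all samples equal development and stopping before the darkest saturate.

There is no reason to lengthen your proteinase K treatment. On thin sections, extra digestion risks damaging the morphology and lifting tissue from the glass.

If the pattern holds across animals, report that notochord expression is lower at 24 and 48 hours than at 6 hours. Use the uncut and zero-hour sections to judge whether the early signal is a rise above baseline. Describe the change qualitatively, since BM Purple does not give dependable fold changes.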